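Dear colleague,

An odd-looking polymer layer in a neutron reflection fit needn't be a discovery. Such fits commonly require films made with different hydrogen isotopes to share one structure. But patches beneath the surface can appear in two mixtures and be undetectable in a third, possibly because deuterium shifts assembly, and a fully shared fit might distort the layer to reconcile them. Whenever we forbid one thing to vary, something else may vary in its place. That brings me to your project.

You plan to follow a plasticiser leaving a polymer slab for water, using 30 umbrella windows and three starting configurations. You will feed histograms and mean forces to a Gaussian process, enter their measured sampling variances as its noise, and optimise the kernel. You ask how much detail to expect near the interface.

You too are declaring something known, and the remaining parameters will have to make that declaration work. Your noise is the counterpart of the shared structure, and your length scale of the distorted layer, although the chemistry is unrelated. Sampling variances contain no allowance for an imperfect kernel. For a peptide in a membrane, that omission can shrink the length scale until the curve chases residuals. I suspect you would get plenty of detail, and might wrongly call it interfacial layering.

Please estimate the noise along with the kernel, so that it can include model mismatch. You need just two variances, one for all histogram values and one for all mean forces. Let them range well above your measurements, sample all four parameters, and average the profiles. If little changes, my suspicion was unfounded. If the length scale grows and the detail disappears, report the smoother curve.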